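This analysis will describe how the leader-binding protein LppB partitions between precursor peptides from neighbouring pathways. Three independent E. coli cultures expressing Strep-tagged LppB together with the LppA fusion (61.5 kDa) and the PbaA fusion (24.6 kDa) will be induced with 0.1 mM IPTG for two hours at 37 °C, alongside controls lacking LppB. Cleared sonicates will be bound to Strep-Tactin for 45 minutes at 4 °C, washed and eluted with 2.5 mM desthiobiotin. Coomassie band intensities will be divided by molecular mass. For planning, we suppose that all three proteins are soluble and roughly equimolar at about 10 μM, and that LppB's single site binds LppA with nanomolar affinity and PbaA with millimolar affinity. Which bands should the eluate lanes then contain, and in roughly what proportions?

I start with what the gel measures, which is protein that stays on the resin through washing and then elutes. Coomassie intensity roughly follows mass, so dividing by molecular mass gives approximate molar amounts. With LppB and LppA both near 10 μM and a nanomolar dissociation constant, nearly all of the limiting partner will be bound. Dilution during lysis should leave them well above that constant, and most of the complex should survive a brief cold wash.

I wonder whether LppA could fill the single site and hide PbaA binding, exaggerating the selectivity. For that to matter, PbaA would have to give a visible band without its competitor. At 10 μM PbaA and a dissociation constant of 1 mM, only about 1% of LppB would be occupied even with no LppA present, and such a weak complex would dissociate during washing. Competition lowers that figure further, but the band would be missing either way.

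Could something else imitate a partner? Either fusion might stick to the resin, and the biotinylated E. coli protein BCCP runs fairly close to the PbaA fusion, although it should mostly stay bound during desthiobiotin elution. Both kinds of background would also appear in the controls lacking LppB. If LppA were not binding specifically, I would see LppB essentially alone, with any precursor traces matching those controls.

I therefore expect two main bands, LppB and the 61.5 kDa LppA fusion, at roughly 1:1 after mass correction, with LppA perhaps a little lower because of wash losses or unequal expression. Before correction, the LppA to LppB intensity ratio should be about 61.5 divided by LppB's mass in kDa. There should be no PbaA band above background at 24.6 kDa, and the control eluates should be essentially blank. That pattern would reflect a real, strong preference for LppA, though it could not distinguish millimolar PbaA binding from none.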